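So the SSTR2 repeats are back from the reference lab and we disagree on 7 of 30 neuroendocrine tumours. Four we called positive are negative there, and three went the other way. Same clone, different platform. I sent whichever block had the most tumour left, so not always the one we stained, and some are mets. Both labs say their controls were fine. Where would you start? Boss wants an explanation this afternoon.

Start by splitting the seven into cases where both labs stained the same block and cases where they didn't. My best bet is that different tissue explains much of this. Disagreement in both directions argues against one platform simply being more sensitive, and SSTR2 can vary within a tumour and between primary and metastasis, particularly with higher grade. Older, poorly fixed or acid-decalcified blocks can also stain weakly.

This morning, list the block, site, grade, date and both scores for all 30, so you can see whether mismatched blocks are overrepresented among the seven. Ask the reference lab for scans, their scoring rule and their protocol.

Scoring is the next suspect. Counting cytoplasmic staining, or using a different cutoff, can flip borderline cases, so have two people read both sets blind with one membranous scheme, such as Volante. If the disagreement disappears, you only need to agree on criteria.

A real assay difference comes third, and is most likely if same-block cases still disagree, mainly in one direction. Compare retrieval, dilution, detection and the age of the cut sections. Strong controls can pass despite poor sensitivity, so check internal positives such as pancreatic islets where present, and share a weakly positive tumour as a control.

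The deciding experiment is to cut fresh serial sections from both blocks of each discordant case, plus a few concordant ones, and stain them in both labs. If the result follows the block, it is the tissue. If it follows the lab, the protocol needs adjusting. For anything unresolved, use a third lab and compare with DOTATATE PET where available, and flag any case where the result influenced treatment.

You could tell your boss: "We agree on 23 of 30, but we didn't always test the same tissue, so this doesn't yet show that either assay is wrong. Sampling is the leading explanation. We are reviewing the scoring and arranging matched sections, which should take about two weeks."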